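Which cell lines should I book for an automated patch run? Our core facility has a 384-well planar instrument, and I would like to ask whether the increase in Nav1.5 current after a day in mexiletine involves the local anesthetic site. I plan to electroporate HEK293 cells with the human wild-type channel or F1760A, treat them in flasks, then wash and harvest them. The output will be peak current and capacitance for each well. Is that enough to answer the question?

Make room on the plate for Y1767A. In HEK-derived cells, a day of mexiletine followed by washout raises current in F1760A but not in Y1767A. F1760 is the right residue for studying acute block, but testing it alone misses this dependence, however many wells you fill.

1. Electroporate wild type, Y1767A and F1760A, and repeat with independent batches. Divide each batch between a drug flask and a vehicle flask.
2. Treat for 24 hours. In tsA201 cells with 10% serum, 100 µM mexiletine works, so start there and verify it in your line. Wash out before recording, and harvest the paired flasks identically.
3. Use 15 mM external sodium and hold at −146 mV, corrected for junction potential. Check that your instrument's seals tolerate those conditions.
4. Run full current–voltage curves and divide each cell's peak by its capacitance. A single test pulse is tempting on a robot, but an activation shift can conceal a small rise at that voltage.
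5. Look at wild type first. It has to show an increase over vehicle after your harvesting procedure. If it does not, change the preparation or dose before reading anything into the mutants.
6. Fit density against construct, treatment and their interaction, with cells nested within electroporations. Hundreds of wells from one batch are still one transfection. Use the interaction to ask whether each mutant's response differs from wild type's, because separate significance tests cannot tell you that.
7. Examine the surface expression and gating of Y1767A. The mutation could prevent a rise by changing folding, trafficking or gating, even with the drug bound. Binding at that residue is also possible, but normal results on these checks would not prove it.

Book all three constructs, each with drug and vehicle. If you can fit only two, take wild type and Y1767A, and read a reduced response as evidence that the residue matters.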